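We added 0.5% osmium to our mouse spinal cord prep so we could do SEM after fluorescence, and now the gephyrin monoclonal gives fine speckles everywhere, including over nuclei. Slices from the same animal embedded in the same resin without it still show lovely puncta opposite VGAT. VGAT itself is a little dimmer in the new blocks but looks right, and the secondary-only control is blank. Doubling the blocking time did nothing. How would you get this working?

Osmium has most likely damaged the gephyrin epitope, leaving nonspecific primary binding. Your osmium-free slices and blank secondary control support that, and more blocking cannot restore an epitope. I would give the osmicated blocks one trial with other clones and metaperiodate. If that fails, drop the osmium before embedding and add contrast after fluorescence imaging.

- Test a few other gephyrin antibodies, including sibling clones from the same immunization if available. Osmium can ruin one clone's labeling and spare another's, though there is no guarantee that any will tolerate your prep.
- On some of those sections, try fresh 1% sodium metaperiodate for 5 to 10 minutes, wash well and stain at your usual dilution and fourfold more dilute. Recovery is uncertain, and you will need to restore contrast afterward.
- For results now, use your existing osmium-free blocks. Image the fluorescence, then stain the sections with 1% osmium for 30 minutes, 2% uranyl acetate for 20 to 30 minutes and lead citrate for a few minutes. Membranes will be softer, but synapses are often identifiable.
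- If you need better membranes, freeze-substitute new tissue with uranyl acetate and embed in Lowicryl HM20, or keep the osmium and identify inhibitory synapses by VGAT and ultrastructure.

Run treated, untreated and osmium-free sections together, and accept a condition only when puncta sit opposite VGAT, recur in adjacent sections and spare the nuclei. Collect on carbon-coated or ITO coverslips to limit charging in the SEM.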